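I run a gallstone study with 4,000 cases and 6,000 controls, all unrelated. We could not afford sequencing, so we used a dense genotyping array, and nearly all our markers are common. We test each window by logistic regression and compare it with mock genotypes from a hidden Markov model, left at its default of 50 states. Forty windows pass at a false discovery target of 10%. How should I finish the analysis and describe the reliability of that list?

Neighboring variants are inherited together, so a window tested alone picks up signal from causal variants nearby, whichever instrument read the genotypes. Your mock genotypes, known as knockoffs, are fair controls only if they pick up that signal equally well. Hidden Markov knockoffs may not, which plausibly explains why they can miss the target with marginal p-values, even using 50 states and common markers. Sequential regression knockoffs are the safer choice. Evidence specific to arrays is thin, and there is no general correction factor, so the simulation below matters most.

First, put tightly linked markers into clusters that you will report whole. Work through the markers, regressing each on correlated neighbors from other clusters and any knockoffs those neighbors already have. Permute the residuals and add them back to the fit. Produce five sets jointly, which steadies selection and lowers the minimum number of discoveries from ten to two.

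Next, apply the same logistic test to all six versions of every window, including ancestry principal components because knockoffs alone do not remove stratification. The version with the highest −log10(p) wins, and its margin is its lead over the median of the other five. Find the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, where R and K count real and knockoff wins by at least t. Select those real wins.

Finally, validate the generator with your actual test. Markers in different clusters should stay correlated when one is exchanged for its knockoff. Simulate hundreds of disease traits from chosen markers with realistic odds ratios, repeat the full analysis, and average the proportion of selected windows without a causal marker, using zero when nothing is selected. Try several distance allowances to distinguish near misses. Permuting case labels will not do, since it erases the signal that leaks.

Say that roughly a tenth are false only if calibration holds. Otherwise, report the simulated rate.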